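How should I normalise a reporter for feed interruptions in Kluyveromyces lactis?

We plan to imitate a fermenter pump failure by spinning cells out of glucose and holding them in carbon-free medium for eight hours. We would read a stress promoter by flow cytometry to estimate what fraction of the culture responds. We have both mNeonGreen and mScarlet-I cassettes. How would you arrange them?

Most people would put green on the stress promoter and divide by constitutive red. In Saccharomyces cerevisiae BY4741, that misleads after abrupt glucose removal, because mNeonGreen loses brightness unevenly even when constitutively expressed, while mScarlet-I is maintained. The ratio then spreads without any difference in sensor activity. Reversing the colours just puts the unreliable signal underneath.

That is established for BY4741, so find out whether K. lactis shares it. Express both proteins from matching constitutive promoters and take three cultures through your mock failure. Wash the controls identically but give them ample glucose. Look at individual cells before the interruption and 4 and 8 hours into it.

Should green/red remain one narrow peak at its original value, the usual arrangement is fine. Should red cease to scale with cell size, neither the ratio nor a size correction is trustworthy.

Should green fade or scatter while red still scales, use size as your reference, a practical approach that has not been tested for accuracy against the ratio. Build the sensor with mScarlet-I alone, verify it with a known stress, and count responders using each singlet's red height divided by forward-scatter height.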